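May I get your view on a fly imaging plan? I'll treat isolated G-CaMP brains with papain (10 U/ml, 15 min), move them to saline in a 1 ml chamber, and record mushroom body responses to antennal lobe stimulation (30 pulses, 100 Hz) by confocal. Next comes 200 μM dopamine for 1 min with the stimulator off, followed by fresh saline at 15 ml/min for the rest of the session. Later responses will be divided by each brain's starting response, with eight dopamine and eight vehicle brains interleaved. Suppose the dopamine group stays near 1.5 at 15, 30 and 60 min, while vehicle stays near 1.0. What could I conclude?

My first question is whether dopamine could still be acting when the later responses are measured. A 1 ml chamber perfused at 15 ml/min exchanges its volume about every four seconds, so the bath should clear within a minute or so. The tissue will lag, but diffusion across a couple of hundred micrometres takes roughly tens of seconds to a few minutes, with uptake and metabolism helping. Starting from 200 μM, I need a fall of a thousandfold or more, so I could imagine a trace remaining early on. To explain the result, though, it would have to be equally effective at 15 and 60 minutes, after some 900 chamber volumes. A dwindling residue should give a fading effect, so the plateau makes this unlikely.

I also wonder whether the preparation could drift upward through recovery from papain or potentiation by the 100 Hz test trains. That would have to add about 50% to the response, yet the interleaved vehicle brains receive the same digestion, flow and trains and stay near 1.0. Neither explains the difference. And because the stimulator is off during dopamine application and the first reported test comes well into washout, the effect doesn't appear to need pairing with evoked input, although spontaneous activity may continue.

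I would conclude that one minute of 200 μM dopamine, without simultaneous antennal lobe stimulation, is sufficient to enhance evoked mushroom body calcium responses by about 50% for at least an hour in this preparation. The likeliest reading is lasting plasticity that outlives the exposure. The calcium signal doesn't tell me whether the change lies in synaptic strength, Kenyon cell excitability or inhibition, or whether it corresponds to a memory, but the plan supports the persistent enhancement as it stands.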